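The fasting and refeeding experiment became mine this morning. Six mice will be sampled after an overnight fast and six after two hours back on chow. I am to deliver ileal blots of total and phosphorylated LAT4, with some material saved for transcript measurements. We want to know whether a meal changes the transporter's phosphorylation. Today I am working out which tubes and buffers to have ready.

Intestinal samples carry digestive proteases, and LAT4 is easily degraded. Scraping probably brings the two together by tearing cells, so even a quickly frozen scrape can give a useless blot. I need to get the tissue clean while its cells are still whole.

That means preparing plenty of ice-cold PBS without calcium or magnesium, plus protease and phosphatase inhibitors. I will open the ileum, lift away mucus without removing the lining, and shake 1–2 cm pieces through three 20 mL washes, for 10 seconds each. Next comes half an hour on a cold rotator in PBS with 2 mM EDTA. Five gentle inversions in fresh PBS, then 15 hard ones in another change, should free the villi. I will check both fractions, pellet and rinse the villi, and only then sonicate and collect membranes. I will report (phospho-LAT4/actin)/(total LAT4/actin).

Phosphorylation differences can survive this delay, although I cannot assume there is no drift. I will keep handling times equal and rehearse on a spare mouse, looking for full-length protein and breakdown products. For RNA, scraping an adjacent segment is fine.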